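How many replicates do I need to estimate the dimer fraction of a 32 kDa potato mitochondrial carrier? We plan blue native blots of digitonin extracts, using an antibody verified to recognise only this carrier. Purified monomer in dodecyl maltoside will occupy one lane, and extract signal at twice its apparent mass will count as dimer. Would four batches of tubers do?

Best answer: Cross-reaction is the usual objection, but your antibody validation covers it. I would look harder at letting one coordinate define a species. Different forms can give the same reading, and the expected form then gets the credit. A drug precipitate can be called amorphous because one Raman band matches the melt, although an unfamiliar crystal shares that band.

Your "dimer" could likewise be monomer carrying extra lipid and detergent. The yeast carrier AAC3 can double its apparent mass in extract while remaining monomeric. If yours does so, replication will only make an overestimate more precise. Migration findings vary between laboratories, so test this suspicion before fixing a sample size.

Run purified monomer alone, extract alone, and monomer spiked into extract, holding detergent and extract amounts constant between the last two. If the added protein moves to the upper position, that position cannot by itself identify dimers. Treat any verified dimer standard identically before discounting it, and seek binding evidence by co-precipitating differently tagged copies. Once the band is assigned, use the variation among pilot batches to choose your replicate number.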